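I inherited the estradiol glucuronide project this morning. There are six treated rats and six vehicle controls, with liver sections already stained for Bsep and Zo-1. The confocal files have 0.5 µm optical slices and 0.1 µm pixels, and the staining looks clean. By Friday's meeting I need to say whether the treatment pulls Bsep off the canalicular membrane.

Most people would start with central Bsep over cytoplasmic Bsep, and I nearly did. But what would a dim center tell me? The transporter might have left, or my slice might have passed through open lumen and missed the microvilli. That optical account hasn't been tested, but it would explain why center ratios lose sensitivity. Balanced Zo-1 peaks show me where membrane is in focus, so I'll measure there and skip the center.

My score will be M/(N + F), summed over both sides. M is Bsep within 0.25 µm of each peak, N is the following 0.5 µm outward, and F is a 1 µm stretch of deeper cytoplasm. Retrieval should push it down.

I need perpendicular 8 by 0.3 µm strips through straight, unbranched canaliculi. Zo-1 alone decides which stay: peaks 0.8–2.5 µm apart and matched within 15%, a dip below 20% of the weaker one, and flat ends. I'll take the 20–30 per image with the best symmetry and dip.

My n is six per group. I'll check that the vehicle rats agree and show whole-profile variance alongside.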